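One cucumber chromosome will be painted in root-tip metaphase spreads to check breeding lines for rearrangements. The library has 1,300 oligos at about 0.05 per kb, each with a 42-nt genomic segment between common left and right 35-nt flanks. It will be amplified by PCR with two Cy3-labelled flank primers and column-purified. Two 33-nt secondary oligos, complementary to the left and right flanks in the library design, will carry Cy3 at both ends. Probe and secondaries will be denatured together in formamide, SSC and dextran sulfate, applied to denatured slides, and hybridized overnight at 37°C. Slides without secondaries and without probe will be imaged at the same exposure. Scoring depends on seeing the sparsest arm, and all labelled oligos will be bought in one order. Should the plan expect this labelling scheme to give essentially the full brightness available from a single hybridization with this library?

At one oligo per 20 kb on average, and fewer on the sparsest arm, the number of dyes at each site could decide whether a rearrangement is scorable. The 42-nt targeting segments and 33-nt secondaries should both form stable duplexes under ordinary formamide conditions at 37°C. Dyes at opposite ends of a secondary are far enough apart to make quenching between them minor.

Which molecules can the secondaries bind? Two would cover both flanks of a single-stranded probe, but column-purified PCR product contains two strands, and each can hybridize to its own strand of the denatured chromosome. The strand written in the design carries one primer dye and can collect four more. Its partner has the reverse-complement flanks, binds neither secondary, and carries only its primer dye. The ceiling is therefore six dyes per pair of strands, against ten if both were served. The planned controls would conceal this shortfall, since up to a threefold gain over slides without secondaries would look like success.

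Secondaries for the other strand would be complementary to the first pair, so many would pair with each other in solution. That wastes oligo, but need not leave the probe bare. After joint denaturation, a probe flank competes for partners on roughly equal terms with a free oligo of the same sequence. If all four secondaries are balanced and well in excess of the probe, most available partners are secondaries, and most flanks should acquire one. The short free duplexes should wash away.

The scheme as written should thus be expected to give roughly 60% of the attainable signal. The strand accounting is firm, while the real gain is less certain because occupancy and background also matter. Since there is only one order, it should include the two additional doubly labelled secondaries, with all four used in equal amounts and in excess. One comparison of two against four secondaries, judged on the sparsest arm at equal exposure, should precede scoring of the breeding lines.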